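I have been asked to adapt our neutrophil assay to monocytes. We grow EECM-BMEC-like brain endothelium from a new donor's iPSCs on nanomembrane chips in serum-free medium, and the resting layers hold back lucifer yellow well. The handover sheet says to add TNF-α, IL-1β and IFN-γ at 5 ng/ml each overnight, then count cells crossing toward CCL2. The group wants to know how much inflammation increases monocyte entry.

Before ordering blood, I need to know that there will be an endothelium left to cross. In this kind of culture, the mixture can strip cells at 50 to 100 pg/ml each, and the sheet calls for 5,000. Large holes could give monocytes a free path while erasing the CCL2 gradient.

I will first expose chips apically to 0, 1, 10, 25, 50 and 100 pg/ml each for 18 hours. Then I will scan every live membrane completely by phase contrast, noting whether gaps exceed one cell. After fixation, I might mistake them for handling damage.

Covered layers can still leak, so I will also run a one-hour lucifer yellow assay, corrected against coated blanks, and look for permeability near or below 0.6 × 10⁻³ cm/min. ICAM-1 should exceed same-day controls without a fall in nuclei. Chips too damaged to assay stay in my report.

I expect to settle near 10 pg/ml, since 25 tends to break the barrier. That guidance comes from one line and from neutrophils, so my pilot decides.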